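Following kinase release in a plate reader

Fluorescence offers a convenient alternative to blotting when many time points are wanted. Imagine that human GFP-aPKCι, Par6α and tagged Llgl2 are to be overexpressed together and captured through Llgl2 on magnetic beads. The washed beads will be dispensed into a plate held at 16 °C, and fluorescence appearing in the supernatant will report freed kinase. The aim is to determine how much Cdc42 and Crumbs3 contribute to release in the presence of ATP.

The essential step is to load the complex with ADP before it meets ATP. Without that step, ATP alone releases most of the kinase in the first few minutes, inviting the conclusion that regulators are unneeded or an inhibitory subunit has been lost. After loading, neither ATP nor the regulator pair releases much separately, but together they give complete release in about a quarter of an hour.

The favored explanation is that the stalled complex carries ADP in cells and loses it during purification, skipping a slow step that the regulators accelerate. Simple inhibition by ADP, with independent loosening by the regulators, remains possible.

1. Incubate the washed beads with 10 μM ADP and 10 mM MgCl₂.
2. Dispense a separate well for each condition and time, keeping the plate at 16 °C. The effect is not established at 30–37 °C.
3. Add 100 μM ATP, alone or with 1.4 μM Cdc42 Q61L, 100 μM GTPγS and 100 μM Crumbs3 C-terminal peptide.
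4. Collect supernatants on a magnet at intervals that include 2.5 and 15 minutes.
5. Divide each background-corrected signal by the total elutable from an equal portion of beads.

On the first plate, include mock-loaded beads and beads given ADP together with ATP, all from the same preparation and with or without regulators. Keep final nucleotide concentrations equal in the two ADP treatments. If both suppress release equally, suspect competition with ATP.

If neither suppresses it, extend loading until ATP-only release levels off, omit subsequent nucleotide-free washes and vary the ADP:ATP ratio. These adjustments are reasonable but may not help, in which case consider other causes, including missing partners.

When only the preloaded wells retain their kinase in ATP, and the regulators release it, make preloading part of every plate.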